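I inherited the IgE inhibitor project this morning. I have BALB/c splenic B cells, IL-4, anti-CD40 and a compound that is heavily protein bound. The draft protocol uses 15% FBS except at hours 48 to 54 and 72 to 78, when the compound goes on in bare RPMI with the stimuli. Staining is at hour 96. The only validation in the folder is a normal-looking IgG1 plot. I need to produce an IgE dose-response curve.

What else leaves with the FBS? Its glucocorticoids do, and they support IgE switching. Those two gaps should drag down IgE even with vehicle, while IgG1 stays about level, so that plot tells me little.

I need the hormone back without protein, which rules out albumin-rich B-27. I will include 100 ng/mL dexamethasone in both windows, across vehicle and every compound concentration. First I will check vehicle cultures with and without it against equally washed cells kept in serum. If IgE climbs past that reference, I will use less steroid.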